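# Ultracentrifugation after loading can erase vesicle-associated oligo signal

When you load a small extracellular vesicle (EV) prep for an uptake assay, the usual cleanup can remove the signal you need. With 15 µg of HepG2 EVs, freeze-thawed or sonicated with a short fluorescent DNA oligo (5 µM in Tris-buffered saline), one ultracentrifugation eliminates nearly all oligo signal on vesicle-capture beads. Looking only after the spin, you would conclude that the oligo never associated with the vesicles.

One possible explanation is poor vesicle recovery. Another is that the oligo is loosely bound and comes off.

## Measure uptake without the spin

Leave the free oligo in and control for it. This recipe is for mesenchymal stem cell EVs and HEK293 cells.

1. Mix 15 or 50 µg of EVs with 1 nmol of oligo in 20 µL of DMEM or Opti-MEM.
2. Run three cycles of freezing in liquid nitrogen, 10 minutes at −80 °C, thawing at 25 °C, and 10 minutes of shaking at 700 rpm.
3. Add the whole mixture to 100,000 cells in a final 250 µL.
4. Give control wells free oligo at the same final concentration, 4 µM.
5. After 4 or 8 hours, wash, fix and compare cells by flow cytometry.

Expect only a small gain over free oligo, mainly at 50 µg.

## Check before you purify

Split a loaded prep into two 15 µg portions and spin one. Capture each on 4 µL of 4 µm aldehyde/sulfate latex beads, alongside an oligo-only control. Compare fluorescence intensities for the oligo and a vesicle marker such as CD63. This ratio can saturate the beads, so dilute both portions equally until marker intensity tracks vesicle amount.

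- If both signals fall, vesicles are being lost or captured poorly. Try a larger prep first, and repeat the check.
- If only the oligo signal falls, cargo is leaking or loosely bound, and scaling up may not help.
- If neither falls, the signal survives, but still check delivery on cells.

## Limits and exceptions

Don't assume that the loss carries over to other vesicles (including the stem cell EVs above), larger preps, other cargoes, or other loading conditions and cleanup methods. Cytochalasin-B-induced vesicles, loaded at 50 µM and pelleted at only 15,000 × g, keep a clear signal.

Ultracentrifugation still works for isolating EVs before loading. You must still remove free oligo to quantify loading by bulk fluorescence, because free and loaded oligo both fluoresce.

For uptake assays, unless you have verified that the signal survives cleanup, add the whole loading mixture and compare it with free oligo at the same final concentration.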